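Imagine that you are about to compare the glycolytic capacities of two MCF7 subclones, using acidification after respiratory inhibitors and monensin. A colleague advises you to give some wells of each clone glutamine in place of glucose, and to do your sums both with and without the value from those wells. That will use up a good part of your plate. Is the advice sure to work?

For finding out whether your comparison is vulnerable, yes. With these drugs, MCF7 cells that received no sugar can display something like a sixth of the capacity seen on glucose, even after standard corrections. Leave those wells out and you will count all the corrected acid as glycolysis, with no idea how much is questionable.

Will subtracting give you the true capacity? That has never been validated. The glucose wells may not contain the same signal, and you could be taking away real glycolysis.

So here is what you do. For each clone, run 2 mM glutamine beside 10 mM glucose, with cell-free blanks. Starve for 25 minutes, feed, add 1 µM rotenone plus 1 µM myxothiazol, then add 100 µM monensin. If the glutamine wells now clearly top the blanks, present each clone's capacity, and everything derived from it, before and after subtracting its glutamine value.

If the same clone leads both times, report that. If the verdict changes, measure lactate and protons over the same post-drug minutes with each fuel. Keep the values that lactate matches, and drop any clear excess of acid.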